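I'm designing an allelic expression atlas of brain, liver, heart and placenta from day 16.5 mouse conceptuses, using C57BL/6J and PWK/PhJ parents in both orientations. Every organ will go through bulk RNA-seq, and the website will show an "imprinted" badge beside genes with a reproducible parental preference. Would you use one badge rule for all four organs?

Give placenta an extra rule. Even after you subtract contamination using bulk maternal tissue, late mouse placenta shows strong maternal preference in certain genes that the mother's cells express around invading trophoblast. Her RNA is the likeliest source, though some may really be imprinted. Reproducibility cannot distinguish these, because her cells favour her alleles in either orientation. Display X-linked genes separately, as their maternal preference is expected. Mark novel maternal autosomal hits "unresolved", exclude them from cross-organ imprinting totals, and withhold the badge until fetal transcripts demonstrably carry the bias.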